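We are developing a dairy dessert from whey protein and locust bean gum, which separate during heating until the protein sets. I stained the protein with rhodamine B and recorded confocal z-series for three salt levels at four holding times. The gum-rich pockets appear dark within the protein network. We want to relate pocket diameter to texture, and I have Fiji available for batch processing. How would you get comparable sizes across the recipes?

Before running a batch, find out whether the dark pockets contain loose beads of protein. Coarsening mixtures can trap droplets of one phase within the other, and this may happen at just one salt level. Distance maps and Local Thickness regard each bead as a boundary. A tiny bead in the middle of a 60 µm pocket leaves room for a sphere of only about 30 µm, so you might credit salt with refining the structure. Changing the threshold won't help, because the bead is correctly identified as protein.

Here is the order I would work in.

1. View all recipes at all depths, paying most attention to long holds. If the pockets are empty, you can omit the bead correction.
2. Compensate for fading through the stack and segment it. Take protein-phase fractions from this untouched mask.
3. Run 3D connected-component labelling on the protein and select pieces with gum phase on every side. Check pieces cut by the image border yourself. Avoid slice-wise Fill Holes, which also removes network strands seen end-on.
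4. Duplicate the mask and add the confirmed beads to the pockets. This is the step that restores wall spacing. Note what fraction of the volume you moved.
5. Analyse both versions of every stack in micrometres. I suggest mean local thickness, described in your report as a volume-weighted diameter.
6. Draw lines across a selection of pockets, passing over beads. Repeat in bead-free images to see how far the two methods ordinarily disagree. The correction is geometrically sound but unvalidated for your material, so rely on this check. If beads cannot be distinguished from the network, give the hand measurements and identify them.
7. Make sure the pockets fit inside the imaged depth. If they don't, collect deeper series or compare in-plane widths for all recipes.

Then graph diameter against holding time. A salt effect that vanishes in the edited masks reflects bead content, so keep it separate from pocket size when you interpret texture.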